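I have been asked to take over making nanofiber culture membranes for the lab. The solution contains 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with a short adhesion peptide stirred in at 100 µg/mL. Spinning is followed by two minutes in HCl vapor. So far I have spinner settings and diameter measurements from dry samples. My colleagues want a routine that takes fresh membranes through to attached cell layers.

The peptide is only stirred in, and that decides my first bath. Curing will keep the fibers from dissolving, but the peptide can still drain out over a day. If I begin by washing with water or medium, I will get handsome membranes that hold cells no better than PVA alone. Neither a heavier loading nor a 1 M HCl soak fixes that. I need strong base before anything else wets them.

My routine will be this:

1. I cure soon after spinning and hold the membranes dry under vacuum.
2. **With no rinse, I submerge them in 1 M NaOH at room temperature for 12 hours.** It is corrosive, but fiber and pore dimensions should survive.
3. I exchange culture medium until the pH consistently matches unused medium.
4. I mount them and apply UV for 12 hours.
5. I condition them in DMEM for 6 hours at 37 °C.
6. I seed eight-well plates with 30,000 to 100,000 cells in 500 µL per well.

To check retention, I'll spin fluorescent peptide and follow both bath and membrane through 24 hours in water or NaOH. Treated pieces should then lose little during another day in water. Dyes respond to pH, so I need matched standards and a dye-only alkali control.

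For function, I'll wait a few hours after seeding, shake at 50 rpm for 10 minutes, and count attached and floating cells against alkali-treated blanks. Unshaken attachment and proliferation would tell me little. Soluble peptide at 100 µg/mL should compete, scrambled peptide should not, and layers should form within two days. A concentration series will set my loading.

I'll also test extracts for toxicity and put any aldehyde quench after the base. Support is limited to one formulation and one NaOH strength, and covalent attachment is unproven. I won't assume this transfers to proteins, alkali-sensitive peptides or polyesters.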